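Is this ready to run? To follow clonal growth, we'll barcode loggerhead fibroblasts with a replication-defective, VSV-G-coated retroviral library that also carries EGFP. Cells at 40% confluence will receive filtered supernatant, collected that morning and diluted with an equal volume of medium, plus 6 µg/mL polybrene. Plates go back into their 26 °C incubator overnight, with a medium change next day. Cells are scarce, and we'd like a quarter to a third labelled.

Loss of titre on freezing would be most people's first concern, but your supernatant is fresh.

The step I'd question is putting the plates back where they came from. That lets a housekeeping setting govern a reaction carried out by components from another kind of organism. Such components bring their own requirements, and may work badly while the host looks perfectly content.

Here the components belong to a mammalian retrovirus, and delivery to loggerhead fibroblasts is poor at 26 °C. The vector's enzymes are probably too cool, although that hasn't been tested. You are likely to fall short of your target and follow fewer founder clones than your scarce cells could have supplied.

Make one change, so that the cells grow cool but are infected warm. Keep your mixture, use 2 mL per well of a six-well plate at biosafety level 2, and incubate for 16 hours at 37 °C in humidified 5% CO₂. Anywhere from 12 to 20 hours is tolerated, and should bring labelling nearer a third, depending on your batch. Then replace the inoculum, return the plates to 26 °C, and count green cells on day three and again between days five and seven.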